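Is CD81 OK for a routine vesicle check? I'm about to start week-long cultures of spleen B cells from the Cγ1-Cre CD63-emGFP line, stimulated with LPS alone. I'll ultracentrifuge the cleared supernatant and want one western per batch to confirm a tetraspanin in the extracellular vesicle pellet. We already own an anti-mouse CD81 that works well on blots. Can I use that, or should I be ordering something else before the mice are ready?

Which tetraspanins show up in vesicle pellets from these cultures depends on what you stimulate the cells with, so that is the first thing to look at in a plan like yours.

People get caught when they use IL-4 by itself. Those pellets reliably show CD9 but not CD81 or CD63, so a CD81 test could have them throwing out material for no good reason. They need to probe for CD9 and run a cell-free medium blank next to it.

You're using LPS alone, though, and with that stimulus either CD81 or CD9 does the job. CD63 is much weaker, so I wouldn't swap to it just because your mice have a CD63 reporter. Your existing antibody is already aimed at a suitable marker.

Load 10 µg of vesicle protein per lane, keep reducing agent out of the sample buffer, and include your normal controls. If a batch gives no band, troubleshoot the blot and the isolation as you ordinarily would. Skip the order and go ahead with CD81.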